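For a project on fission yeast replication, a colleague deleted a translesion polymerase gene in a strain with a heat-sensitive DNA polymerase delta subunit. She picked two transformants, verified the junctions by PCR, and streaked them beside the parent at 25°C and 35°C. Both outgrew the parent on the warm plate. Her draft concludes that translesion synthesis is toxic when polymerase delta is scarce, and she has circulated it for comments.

This draft could blame translesion synthesis when the cells have simply recovered their polymerase delta. A faulty polymerase can produce suppressor mutations, and poor growth favors them in every transformant, so two matching streaks do not settle the matter.

She should shift those transformants, the parent and the wild type to 35°C until the parent loses the subunit, then immunoblot with a loading control. Restored protein would mean these strains cannot show how cells tolerate its scarcity. Whatever the blot shows, attributing the growth to the deletion or a suppressor requires a backcross and gene add-back.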